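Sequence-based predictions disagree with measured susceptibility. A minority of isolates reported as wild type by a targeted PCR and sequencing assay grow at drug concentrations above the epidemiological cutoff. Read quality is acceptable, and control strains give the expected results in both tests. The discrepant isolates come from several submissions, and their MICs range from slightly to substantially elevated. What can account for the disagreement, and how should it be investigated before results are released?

The likeliest explanation is resistance outside the assay's targets for the substantially elevated MICs, and ordinary test variation for the borderline ones. Passing controls doesn't exclude problems with individual isolates, so I'd work in this order.

1. Check sample records, species identity and that the cutoff fits the species and method. Purify each isolate, since mixtures can grow through the drug while sequencing as wild type.
2. Repeat the MIC in duplicate by the reference method with a checked inoculum, and sequence the same subculture. Include a few concordant isolates. A single doubling dilution is within normal variation.
3. If you see trailing, skipped wells or minor sequence peaks, test growth from drug-containing wells alongside the original culture. Sanger sequencing can miss variants below about 20%, including mutations in one copy of a multicopy target.
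4. Sequence the genomes of reproducibly discrepant isolates, with susceptible relatives. Look for acquired genes, mutations outside the amplicon, gene amplification and changes affecting efflux or permeability. Also search with tblastn for a divergent second copy of the target, such as the parC homolog in Mycoplasma bovirhinis. Primers can miss a mutated homolog while the usual copy reads as clean wild type. If you find one, sequence it with its own primers and check whether its mutations track the MICs. If nothing emerges, consider expression studies or a reference laboratory.

Release concordant results now. For discrepant isolates, issue a provisional warning if treatment depends on them. Report confirmed elevations as phenotypically non-wild type with no mutation detected in the regions tested, and reserve "resistant" for MICs meeting a clinical breakpoint.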